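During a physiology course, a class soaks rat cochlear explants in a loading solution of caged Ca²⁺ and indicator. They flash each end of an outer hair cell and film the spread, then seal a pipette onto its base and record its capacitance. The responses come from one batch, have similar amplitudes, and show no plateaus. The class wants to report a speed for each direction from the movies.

Question 1: When can a pipette distort such speeds?

It can do so when whole-cell access is open during imaging, probably because it keeps supplying fresh Ca²⁺-binding cage. Spread may then look slow and unequal.

Question 2: Does that apply here?

It does not, because filming ended before the pipette touched the cell. The movies show intact cells.

Question 3: How should the class proceed?

They should analyze the movies as planned, finding the half-rise time at each position, fitting distance against those times, and reporting the slope for each direction.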